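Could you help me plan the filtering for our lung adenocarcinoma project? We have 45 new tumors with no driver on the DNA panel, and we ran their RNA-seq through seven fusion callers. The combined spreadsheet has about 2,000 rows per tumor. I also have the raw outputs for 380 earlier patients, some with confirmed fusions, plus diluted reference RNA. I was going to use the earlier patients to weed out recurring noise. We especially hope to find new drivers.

Go back to the raw outputs, because you need to know which programs support each pair. In a merged history, one tool's habitual errors can get a well-supported driver rejected as background.

1. Reconcile gene names and match unordered pairs, saving each tool's breakpoints, orientation and reads.
2. Before calculating any frequency filter, require three of seven votes within a sample, in both cohorts.
3. Divide the earlier patients meeting that requirement by 380. Exclude pairs above 10%, assuming your most prevalent driver fusion is well below that.
4. Tabulate frequencies by tool. Discount a lone habitual reporter, review the remaining votes, and watch for shared errors.
5. Exclude same-strand neighbors under 200 kb apart and pairs for which no tool finds four reads.
6. Restore known pathogenic pairs with two votes, and inspect those with one. Assess intergenic breaks and internal tandem duplications outside the vote.

Steps 3 and 4 rest mainly on reasoning, so test them on your dilutions and confirmed patients, holding each out of the table. Then disable step 6 and trace any losses, because new drivers will get no rescue.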